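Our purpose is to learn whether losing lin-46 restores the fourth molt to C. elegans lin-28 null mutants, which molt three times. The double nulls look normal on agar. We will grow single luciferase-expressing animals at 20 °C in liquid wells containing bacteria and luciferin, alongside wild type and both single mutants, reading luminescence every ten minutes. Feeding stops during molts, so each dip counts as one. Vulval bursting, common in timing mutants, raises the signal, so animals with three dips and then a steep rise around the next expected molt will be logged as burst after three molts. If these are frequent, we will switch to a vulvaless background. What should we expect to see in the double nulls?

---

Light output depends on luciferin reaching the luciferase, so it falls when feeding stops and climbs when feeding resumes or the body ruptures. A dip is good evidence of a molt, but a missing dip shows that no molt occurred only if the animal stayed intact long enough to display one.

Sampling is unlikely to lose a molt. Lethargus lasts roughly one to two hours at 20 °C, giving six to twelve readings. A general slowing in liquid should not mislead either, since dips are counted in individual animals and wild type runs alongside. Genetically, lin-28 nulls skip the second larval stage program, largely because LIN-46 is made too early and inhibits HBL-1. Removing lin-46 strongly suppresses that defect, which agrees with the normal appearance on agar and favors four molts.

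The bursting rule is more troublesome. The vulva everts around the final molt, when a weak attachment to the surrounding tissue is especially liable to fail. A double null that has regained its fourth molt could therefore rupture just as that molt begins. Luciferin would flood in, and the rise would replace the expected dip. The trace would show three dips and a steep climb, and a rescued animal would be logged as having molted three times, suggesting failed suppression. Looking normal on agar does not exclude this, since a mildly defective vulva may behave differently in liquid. All of this, however, assigns an anatomical cause to a light reading. A climb that arrives just when a molt is due could also come from the molt itself going wrong, and the trace cannot distinguish the two.

Reasoning stops at that ambiguity, and the rest comes from limited experimental evidence on the strain. In liquid, the double null often enters a fourth molt but cannot shed the cuticle lining its pharynx, which remains attached through the mouth plug. Such animals give a rise in place of the dip, for reasons still unclear, and need not die at once. A vulvaless background would not be expected to help.

The likely result is partial suppression, with many double nulls showing three dips and then a rise that marks an attempted fourth molt. Confidence is moderate, since the link rests on inspecting animals afterward. Log the rises without calling them bursts, and postpone the cross until animals taken from those same wells have been checked for stuck cuticle at the head and extruded tissue at the vulva.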